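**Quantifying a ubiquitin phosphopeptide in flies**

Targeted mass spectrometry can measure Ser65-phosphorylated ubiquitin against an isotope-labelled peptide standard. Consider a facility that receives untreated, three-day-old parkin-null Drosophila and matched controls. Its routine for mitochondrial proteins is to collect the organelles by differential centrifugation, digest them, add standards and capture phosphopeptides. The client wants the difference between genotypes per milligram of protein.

For these samples, begin the digest from a detergent extract of entire flies. The mutant's phospho-ubiquitin resides largely on distended, ruptured muscle mitochondria, which probably sediment differently from intact ones. A crude organelle pellet can consequently omit most of the increase. A standard added afterwards cannot correct this loss, and ATP5A peptides cannot reveal it, because the affected mitochondria are poor in ATP5A.

Bead-beat the animals directly in cold RIPA containing protease and phosphatase inhibitors. Leave the extract on ice for 10 minutes before clarifying at 21,000 × g. Confirm the genotype difference on an immunoblot, with Pink1-null extract as the negative control. Then remove the detergents by a method compatible with mass spectrometry, digest equal protein amounts, add the standard and capture phosphopeptides. Young controls may fall below detection, in which case report a lower bound on the fold change.

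The mechanism of loss is unsettled. Before adopting any organelle preparation, assay all its pellets and supernatants against the unfractionated extract in both genotypes, and require that it retain their difference.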